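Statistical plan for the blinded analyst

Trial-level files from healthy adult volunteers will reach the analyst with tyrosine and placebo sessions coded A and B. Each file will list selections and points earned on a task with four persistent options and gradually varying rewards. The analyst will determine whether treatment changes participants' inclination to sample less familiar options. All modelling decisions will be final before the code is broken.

A Kalman filter, a running estimate that tracks its own uncertainty, will supply each option's value μ. Unfamiliarity U will be the number of distinct alternatives selected since its last use, from 0 to 3. Selection probabilities will be proportional to exp[β(μ + φU + ρH)], with β measuring consistency, φ exploration and ρ repetition.

The analyst will define H in two ways. The first marks only the preceding selection. The second starts each session at zero and, after every trial, multiplies all four values by 1 − α and adds α to the selected one, with α estimated between 0 and 1.

The first alone is insufficient. For healthy adults in this design, it returns an essentially null tyrosine effect on exploration, while the second fits better and returns a borderline decline. The reason for that gap remains open.

Hierarchical fits will estimate condition differences in β, φ, ρ and, where free, α. If the φ differences disagree, both models will be fitted to synthetic sessions containing known changes in φ, ρ and α, one at a time and in combination. The longer-history result will be primary if that model isolates these changes and has superior leave-one-out prediction on the actual files. If either requirement fails, both results will receive equal prominence.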